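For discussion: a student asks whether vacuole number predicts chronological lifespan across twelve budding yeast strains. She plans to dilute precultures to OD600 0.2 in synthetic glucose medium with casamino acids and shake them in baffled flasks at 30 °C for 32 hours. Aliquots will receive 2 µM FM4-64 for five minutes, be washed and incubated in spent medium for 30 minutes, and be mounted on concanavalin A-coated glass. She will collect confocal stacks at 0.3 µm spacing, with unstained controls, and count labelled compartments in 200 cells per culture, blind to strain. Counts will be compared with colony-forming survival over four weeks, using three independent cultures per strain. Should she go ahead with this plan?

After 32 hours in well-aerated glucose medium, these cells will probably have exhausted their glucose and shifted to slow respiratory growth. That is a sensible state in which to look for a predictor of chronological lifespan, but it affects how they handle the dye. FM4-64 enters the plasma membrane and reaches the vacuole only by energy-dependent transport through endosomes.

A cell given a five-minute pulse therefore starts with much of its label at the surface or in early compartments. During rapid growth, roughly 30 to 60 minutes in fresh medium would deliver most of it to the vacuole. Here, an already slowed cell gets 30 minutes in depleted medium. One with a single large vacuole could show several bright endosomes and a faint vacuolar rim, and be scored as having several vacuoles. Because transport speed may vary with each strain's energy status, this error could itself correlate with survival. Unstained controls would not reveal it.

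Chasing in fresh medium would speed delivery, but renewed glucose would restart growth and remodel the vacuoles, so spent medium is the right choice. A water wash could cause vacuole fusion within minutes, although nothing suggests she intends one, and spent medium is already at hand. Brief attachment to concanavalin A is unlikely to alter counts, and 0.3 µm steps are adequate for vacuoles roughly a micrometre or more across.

How, then, can she know that a labelled compartment is a vacuole? A tagged membrane protein would need its own validation, because starved cells can move such proteins into the lumen. The more direct course is to give the dye time to arrive and watch it do so. Surface and punctate signal should give way to rims around the vacuoles visible in transmitted light. The protocol cannot tell us how long that takes, and twelve strains need not share one answer.

She should go ahead only after lengthening the chase. I would pilot three, four and five hours in spent medium at 30 °C for every strain and take the shortest time that gives reliable rims, excluding any remaining signal that does not match a vacuole in transmitted light. She should then stagger the pulses so that all strains are imaged at 32 hours, since otherwise different chases would also mean different culture ages.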